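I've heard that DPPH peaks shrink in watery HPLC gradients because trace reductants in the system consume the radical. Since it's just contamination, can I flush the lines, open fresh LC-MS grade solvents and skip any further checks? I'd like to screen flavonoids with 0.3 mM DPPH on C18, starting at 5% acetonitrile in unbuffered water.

No. Water-rich eluent causes the loss, but reductants are only one possible explanation. Water may instead promote radical recombination, which cleaning wouldn't prevent.

Leave out acetic acid and compare matched injections of fresh DPPH alone under your gradient and isocratic 60% acetonitrile. Less radical (517 nm) with more DPPH-H (330 nm) under the gradient indicates conversion. If so, inject 0.5–2.5 mM and see where their ratio flattens without detector saturation. Start by trying a final concentration above that point, perhaps 2.5 mM if it flattens at 2 mM. Compare again, and screen against DPPH-only controls on that gradient.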